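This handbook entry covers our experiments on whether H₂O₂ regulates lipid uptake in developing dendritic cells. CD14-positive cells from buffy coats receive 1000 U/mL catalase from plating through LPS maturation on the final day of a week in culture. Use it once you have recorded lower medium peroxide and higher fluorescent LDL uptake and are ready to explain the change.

The week-long exposure matters, because cells have time to adjust their oxidant production.

1. Measure supernatant H₂O₂ and CellROX in the same cultures, since the intracellular signal can rise while external peroxide falls.
2. Subtract each arm's unstained median and calculate treated/untreated CellROX per donor, so autofluorescence cannot mislead you.
3. Repeat both arms with vehicle or a nontoxic, signal-lowering MitoQ dose to test causation. Reversal of the extra LDL uptake implicates increased intracellular oxidants, while enhancement suggests their loss.
4. Report an "intracellular oxidant signal," because the species and mechanism remain unsettled.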